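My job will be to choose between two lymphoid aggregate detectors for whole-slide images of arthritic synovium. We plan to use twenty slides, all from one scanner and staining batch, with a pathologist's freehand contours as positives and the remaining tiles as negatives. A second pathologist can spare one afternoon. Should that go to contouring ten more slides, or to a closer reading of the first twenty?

Colour variation between batches would be the standard worry, but there is only one batch and scanner.

I'm less comfortable that a tile becomes negative simply because nobody acts on it. With labels like that, a lapse of attention looks identical to true absence, and a tool that exposes the lapse gets blamed. If aggregates go uncontoured, I could reject the more sensitive detector, and extra slides labelled the same way would carry the same bias.

Whole infiltrates can escape a pathologist's outlines in cancer tissue. I only suspect it in synovium, so I'll spend the afternoon checking the first twenty. I'll mix both detectors' confident uncontoured tiles with as many random tiles and some contoured ones, and have them graded blind, in shuffled order, from 1 to 3. Overlooked aggregates should score above random tiles and like contoured ones. I'll then see whether the ranking survives correcting reviewed tiles and excluding disputed ones. Since reader and detectors share an image and could share mistakes, I'll request CD3 and CD20 staining to confirm.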